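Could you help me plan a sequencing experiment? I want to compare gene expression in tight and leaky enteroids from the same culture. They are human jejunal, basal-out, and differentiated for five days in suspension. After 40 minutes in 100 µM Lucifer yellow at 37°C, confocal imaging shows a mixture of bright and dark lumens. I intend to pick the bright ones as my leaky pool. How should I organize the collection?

Reassign the pools first. Your bright enteroids may be the tight ones, trapping dye pumped inward, probably by BCRP.

Load to a plateau, then track the lumen-to-bath ratio R for 90 minutes in calcium-containing medium. Pick steady R(t)/R(0) as tight and falling values as leaky. Keep those that never load separate, since they may simply pump weakly.

Other labs' experience is mixed, so confirm in sister samples that loaded lumens dim after 30 minutes with EDTA exceeding the divalent cations. Set your cutoff between untreated and EDTA values, and sequence only enteroids spared EDTA.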